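A centrifuge can reveal whether the enzyme CaMKII clusters, by driving the clusters into a pellet. The moderate spin that collects its alpha form leaves most beta clusters suspended, probably because they are smaller or looser. Beta seems unable to cluster until spun harder. A setting that suits one target can turn "less" into "none" for another.

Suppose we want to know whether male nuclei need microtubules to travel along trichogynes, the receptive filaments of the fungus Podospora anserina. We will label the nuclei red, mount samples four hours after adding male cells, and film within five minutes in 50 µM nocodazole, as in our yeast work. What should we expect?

Here too, a strength is inherited from another target, and may fall short of any visible effect. The dose corresponds to the spin, and Podospora to beta. Nuclei may keep moving on surviving microtubules and be declared independent of them.

For unknown reasons, Podospora bundles can withstand 175 µM, and immediate clearance can take about 350 µM. Laboratories differ, so check first. Make a 33 mM stock in DMSO, and mount fluorescent-tubulin trichogynes in roughly twofold steps from 30 to 350 µM. Film nuclei at the lowest dose that clears bundles within five minutes, with matched DMSO controls and a washout to test recovery.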